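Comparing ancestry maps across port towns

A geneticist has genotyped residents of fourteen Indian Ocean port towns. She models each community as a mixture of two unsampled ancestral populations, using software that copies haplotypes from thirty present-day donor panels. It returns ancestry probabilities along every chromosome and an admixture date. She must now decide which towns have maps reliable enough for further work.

Ranking towns by Fst between their sources can tell her almost nothing about accuracy. The model sees sources through donors, so it struggles whenever each panel resembles both equally. She should measure panel contrast, Rst.

First, assign segments to their most probable ancestry, setting aside fits with almost no minor source. Estimate Weir–Cockerham Fst (F) between each reconstructed source, a or b, and every panel p. Use site-specific sample counts, and sum numerators and denominators across sites before dividing. Then calculate:

Rst = mean over panels of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

Rank the towns, since no cutoff is established, and read Rst alongside source Fst and the model's expected accuracy. Low accuracy with low Rst suggests inadequate donors, especially if the sources are divergent. With high Rst, consider old admixture or a tiny minor contribution.

Rst is a modest indicator with limited evidence behind it. Because low-ranked fits may be overconfident, she should check their dates independently and test accuracy in simulations that withhold the true sources from the donors.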